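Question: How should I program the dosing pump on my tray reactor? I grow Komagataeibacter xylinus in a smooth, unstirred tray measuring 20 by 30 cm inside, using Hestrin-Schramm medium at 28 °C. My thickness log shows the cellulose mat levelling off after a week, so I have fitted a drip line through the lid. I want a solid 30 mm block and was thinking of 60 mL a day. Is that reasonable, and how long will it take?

Best answer: The dose is fine. Daily millilitres equal 0.1 times the area in square centimetres, so 60 mL adds 1 mm. However, you also need to anchor the mat. As it gets heavier, even gentle dripping can submerge it. Another then forms above, and you end up with loose sheets.

Restart with woven stainless steel mesh hung rigid and level from the rim. Add inoculated medium until the meniscus meets the mesh, so the first mat forms within it.

Buy mesh with openings near 1 mm, because the cellulose has to grow into them. Around 0.2 mm it never attaches, while at 2 mm it grips so hard that you lose more when peeling.

Start pumping once the mat forms, and leave the mesh where it is. Allow roughly five weeks of feeding and ample headroom. If liquid gaps appear, check attachment first, then lower the dose if pooling persists. The mesh size and dose are approximate, so try values on either side in your tray. Cut the finished block vertically to confirm that nothing slides apart.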